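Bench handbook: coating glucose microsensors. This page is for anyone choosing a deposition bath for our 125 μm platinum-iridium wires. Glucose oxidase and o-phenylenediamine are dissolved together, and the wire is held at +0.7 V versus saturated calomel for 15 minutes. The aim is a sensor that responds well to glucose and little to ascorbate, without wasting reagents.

1. Begin with 300 mM monomer. Active enzyme loading can depend strongly on this concentration, and dropping to around 10 mM may leave only a few percent of the sensitivity.
2. Cut enzyme from 5 to 1 mg/mL before cutting monomer. This should cost little, and a high enzyme-to-monomer ratio does not ensure good loading.
3. Try distilled water as the solvent. The film takes longer to seal, but interference may be lower.
4. Calibrate glucose on several wires and fit J = Jmax/(1 + KM/[glucose]). A low Jmax warns of scarce active enzyme, which no barrier test reveals.
5. Divide the glucose slope by the peroxide slope, looking for roughly 2%. This separates enzyme faults from detection faults.
6. Rank recipes by ascorbate current divided by glucose current at 1 mM each, and keep the lowest. Repeat at your sample's levels, because the order can change.
7. Make any monomer reduction gradually, beside 300 mM controls. Not every laboratory sees the same trend, so confirm it on our equipment.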